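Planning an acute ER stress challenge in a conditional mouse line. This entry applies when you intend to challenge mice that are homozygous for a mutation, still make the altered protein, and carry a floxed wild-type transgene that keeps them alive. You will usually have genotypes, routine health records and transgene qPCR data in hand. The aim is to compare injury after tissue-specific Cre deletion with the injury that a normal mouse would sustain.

The usual approach treats healthy Cre-negative homozygotes as wild type, but a rescue that suffices at rest can fail under stress. Rescued eIF2α S51A homozygotes hemizygous for their transgene die within three days of 1 mg/kg intraperitoneal tunicamycin, whereas most heterozygous carriers survive. Insufficient wild-type protein is the likely cause, although uneven expression remains possible. Other transgenes and stressors may behave differently, so follow these steps for any untested combination.

1. Use Cre-negative heterozygous transgene carriers as stress controls. This matters most, because they have an endogenous wild-type allele. The same cross often supplies them. Add wild-type mice if the gene may be haploinsufficient.

2. Analyze rescued homozygotes separately, as possible partial loss-of-function mutants. Counting them as normal can hide part of a phenotype. Strong qPCR results are no exemption, since the transgene in the S51A line multiplies liver eIF2α mRNA many times while adding less than half again to the protein.

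3. Run a pilot if homozygotes must serve as stress controls. Challenge a few beside heterozygous carrier littermates, with humane endpoints. Record weight, clinical signs and an injury marker such as ALT for the full planned duration, because a short pilot can miss a late decline.

4. Confirm any match on your main readout, since similar health does not guarantee similar measurements. Recheck whenever the stressor, dose or duration changes.

5. If homozygotes deteriorate before collection, first try an earlier harvest. Start at 24 hours or sooner for the S51A challenge above. Pilot a lower dose if you need later samples.

6. Match the comparator to the claim. Rescued homozygotes are right for asking only what deletion in one tissue changes. In the S51A line, they also serve for birth rate, and for survival and liver fibrosis on regular chow for about a year. For a normal baseline under stress, use littermates with an endogenous wild-type allele unless the homozygotes have matched them under that same challenge.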